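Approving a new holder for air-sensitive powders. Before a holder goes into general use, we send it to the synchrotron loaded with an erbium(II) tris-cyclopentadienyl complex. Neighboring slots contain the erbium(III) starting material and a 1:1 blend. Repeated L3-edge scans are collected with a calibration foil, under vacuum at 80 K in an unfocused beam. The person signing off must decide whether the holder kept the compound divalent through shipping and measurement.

Base approval on the second derivative of the rising edge. This Er(II) ion is 4f¹¹5d¹, and its 5d electron lowers the main peak by 1 eV or less, so sound and leaking holders give similar peak positions.

1. Normalize all three spectra and calculate d²μ/dE² with one grid and the lightest common smoothing that makes the precursor's shoulder reproducible. Heavier smoothing can erase it.
2. Find the precursor's extra minimum 2–3 eV below its absorption maximum. This marks a shoulder that reduction removes.
3. Confirm that the blend shows a weakened minimum, which demonstrates that you could see substantial oxidation.
4. Require its absence from early and late sample scans at comparable noise. A weak dip means Er(III) is present, although the holder need not be the cause.
5. Check that the sample peaks slightly below the precursor, then admit air and rescan. The peak should move to the trivalent position, but decomposition products may lack the shoulder.

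Record a pass as "predominantly divalent." No detection limit is established, so purity figures require a mixture series.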